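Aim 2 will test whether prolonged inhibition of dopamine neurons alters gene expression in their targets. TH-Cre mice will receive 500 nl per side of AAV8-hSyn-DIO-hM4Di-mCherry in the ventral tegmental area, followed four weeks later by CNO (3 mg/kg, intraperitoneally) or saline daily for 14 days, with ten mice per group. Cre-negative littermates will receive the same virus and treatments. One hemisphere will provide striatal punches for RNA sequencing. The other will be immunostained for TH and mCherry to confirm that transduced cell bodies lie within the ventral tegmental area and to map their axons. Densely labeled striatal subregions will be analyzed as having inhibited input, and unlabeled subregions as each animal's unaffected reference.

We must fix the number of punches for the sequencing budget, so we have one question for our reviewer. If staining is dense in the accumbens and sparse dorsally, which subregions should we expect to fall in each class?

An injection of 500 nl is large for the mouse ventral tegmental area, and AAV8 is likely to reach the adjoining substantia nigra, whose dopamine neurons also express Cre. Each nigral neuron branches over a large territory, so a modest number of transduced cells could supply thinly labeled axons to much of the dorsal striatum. Whether faint staining means few axons depends on what is being stained. Here the fluorophore travels only where the receptor does, and a receptor need not fill an arbor as a soluble protein would. A neuron could have ample hM4Di at its soma, be inhibited by injected CNO, and release less dopamine from terminals that look blank. This error would make the manipulation appear more confined to the accumbens than it is, even after a well-placed injection.

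Expect the accumbens to fall in the inhibited class, but no subregion to qualify as unaffected on this staining. Plan on two anatomically defined punches, accumbens and dorsolateral striatum, or 80 libraries for the forty mice. Each region's reference should be the same region in the saline and Cre-negative groups.

To learn how far the exposed projections reach, add a small histology cohort given a matched virus encoding unfused mCherry. If similar midbrain labeling yields wider striatal labeling, regard that whole territory as potentially inhibited. Until then, describe the dorsal tissue only as containing little detectable receptor.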